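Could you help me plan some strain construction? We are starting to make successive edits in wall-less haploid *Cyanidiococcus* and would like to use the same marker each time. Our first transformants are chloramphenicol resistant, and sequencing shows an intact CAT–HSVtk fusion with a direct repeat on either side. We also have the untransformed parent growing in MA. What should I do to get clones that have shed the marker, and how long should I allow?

Allow roughly three weeks for outgrowth, followed by cloning and checks, and buy floxuridine (5-fluoro-2′-deoxyuridine, 5-FdU). Most HSVtk protocols specify ganciclovir. Although that suits *Galdieria*, it inhibits marked *Cyanidiococcus* so weakly that rare recombinants stay outnumbered.

1. Inoculate a transformant into acidic liquid MA containing 10 µg/mL 5-FdU, leaving out chloramphenicol. Cells retaining HSVtk will activate the drug and lose thymidylate synthase activity.
2. Treat the parent identically, and keep drug-free cultures of both. Add twofold doses above and below, since these conditions are known from only one haploid background. They are not established for walled diploids or *Cyanidium*.
3. Examine everything after seven days. Continue with a dose that leaves the parent alive and the transformant mostly dead. If none does more than delay growth, try a different HSVtk substrate before giving up the cassette.
4. Go on incubating, however hopeless the culture looks. Recombinants should become apparent around day 21.
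5. Purify clones and establish excision with both locus-spanning and cassette-specific PCR. Require renewed chloramphenicol sensitivity before your next edit, as an inactivated kinase can mimic marker loss.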